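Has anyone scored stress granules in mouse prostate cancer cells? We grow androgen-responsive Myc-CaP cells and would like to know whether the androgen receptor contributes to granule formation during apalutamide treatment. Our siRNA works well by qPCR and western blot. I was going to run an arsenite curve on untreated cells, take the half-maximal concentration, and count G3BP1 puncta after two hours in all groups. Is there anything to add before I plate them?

**Accepted answer:** Change how you pick the concentration. AR antagonists make AR-positive cells assemble granules at a lower stress level, so the midpoint of an untreated curve is already too harsh. In human cells, enzalutamide plus roughly 20 µM arsenite produces granules when neither does separately. That is where knockdown shows an effect, and above about 100 µM you lose it. Two hours is probably too late as well, because knockdown merely slows the response.

Those figures rest on a single human line and siRNA, so check that they carry over to mouse cells.

1. Incubate control-siRNA cells for 24 hours with vehicle or apalutamide. Include 10 µM enzalutamide as a reference.
2. Challenge each set with 0, 10, 20, 50 and 100 µM sodium arsenite for 60 minutes.
3. Select the smallest dose at which antagonist wells have obvious granules and vehicle wells look unstressed. Drug-only wells should look unstressed too. If arsenite is sufficient alone, go lower. If no dose separates the sets, your line may not be sensitized.
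4. Run control and knockdown cells with the same pretreatments at your selected dose, and fix separate wells after 30, 60 and 75 minutes. Slide that schedule to match how quickly your controls respond.
5. Count granule-positive cells, concentrating on knockdown versus control with antagonist plus arsenite. A shortfall at the first two times that fades by the third means that AR speeds assembly without being required for it.
6. Add a 500 µM well per group, just to demonstrate that both can form granules.
7. Make sure G3BP1, CAPRIN1, YB-1 and YTHDF3 levels hold steady, and reproduce any lag with an unrelated siRNA against AR.
8. Try an AR degrader, checking protein loss by blot and mRNA retention by qPCR. Normal assembly there, alongside a lag with siRNA, suggests that the transcript is responsible.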